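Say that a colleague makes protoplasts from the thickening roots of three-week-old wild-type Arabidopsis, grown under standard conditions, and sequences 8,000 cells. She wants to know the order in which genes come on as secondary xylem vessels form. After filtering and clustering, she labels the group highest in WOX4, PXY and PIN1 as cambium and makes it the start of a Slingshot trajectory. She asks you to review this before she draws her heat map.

Data like these arise when wall digestion frees cells from a tissue and discards their positions. Each cell's identity must then be inferred from its transcripts, and the software orders the cells outward from whichever start the analyst supplies. A wrong label at the start can therefore produce a convincing sequence in the wrong direction.

That is a concern in poplar wood, where a group picked out by these three genes may turn out to be ray parenchyma. Not every lab gets that result, so people working on poplar should compare photosynthesis and meristem genes in their own starting cluster.

Her material, though, is young Arabidopsis root grown in the ordinary way, which does not form rays. There is no ray population that could have been given the cambium's label, and her markers are well established for the cambium of this plant. Her analysis is sound as it stands and calls for no additional scoring or dissection. She should keep her starting cluster, fit expression along the vessel lineage and draw the heat map.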